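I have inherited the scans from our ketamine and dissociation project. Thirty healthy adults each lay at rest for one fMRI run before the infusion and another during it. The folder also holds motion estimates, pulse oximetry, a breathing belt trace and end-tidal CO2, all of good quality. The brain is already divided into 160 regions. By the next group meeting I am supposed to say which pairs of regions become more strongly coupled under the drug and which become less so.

With recordings this good, I am tempted to regress them out and start testing. But ketamine changes circulation and can change breathing and movement, and spatially structured artefacts survive such regression. Extra artefact shared by two regions looks like extra coupling. Physiological or tissue regression can give mostly increases where removing noise found by independent component analysis (ICA) gives mostly decreases. My headline could depend on my clean-up, so I need results with and without ICA.

First I will measure how far physiology shifted, since lighter cleaning may suffice for small shifts. Then I will work through these steps.

1. I will run spatial ICA on each run and classify components with FIX, checking maps, time courses and spectra in both drug states.

2. My primary regression will remove, together, the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. The recordings stay because ICA misses global noise. Data and regressors get the same 0.01 Hz high-pass filter.

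3. Keeping the motion terms, I will rerun with only physiology, only white matter and cerebrospinal fluid signals, and only ICA.

4. Could the sheer number of regressors cause a reversal? I will randomise each ICA and physiological regressor's Fourier phases until its correlation with the original is below 0.1 in magnitude, then add these surrogates to the tissue model. If that mimics ICA, I should suspect nonspecific signal loss. If increases persist, regressor count is not the explanation.

5. For each pipeline I will test atanh(r_drug) − atanh(r_baseline) across participants with false discovery rate correction, tabulate increases, decreases and overlap, and cross-check with network dual regression.

6. I will call shared changes robust and the remainder pipeline-dependent, leading with ICA if drug-related noise is substantial or uncertain.

That preference is a judgement, because I have no ground truth and ICA can discard neural signal. My slides will say "BOLD connectivity" and name the clean-up.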